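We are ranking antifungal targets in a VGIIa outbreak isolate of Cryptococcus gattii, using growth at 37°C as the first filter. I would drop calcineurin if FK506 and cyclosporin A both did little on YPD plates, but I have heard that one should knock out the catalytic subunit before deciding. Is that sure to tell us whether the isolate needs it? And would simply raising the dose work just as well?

Yes, comparing deletion mutants with their parent tells you whether the isolate needs calcineurin under the conditions you test. And yes, the drugs can understate that need. In at least one VGIIa strain, deletion clearly impairs growth on agar at 37°C while the drugs do so only modestly, the gap being less clear for cyclosporin A. That strain also needs calcineurin for virulence in mice. Tolerance is typical of VGIIa, but whether your isolate shows the same gap remains to be seen.

A higher dose is only worth a try. Incomplete inhibition might explain the weak response, but so might the fact that deletion removes the entire protein before the cells encounter heat.

1. Construct two independent deletion mutants in your isolate and two in a drug-sensitive strain.
2. Spot mutants and parents in fivefold series on drug-free YPD and on YPD with 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Read them after 48 hours at 24°C and 37°C. You will see roughly how much calcineurin matters, but not why a drug is weak.
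3. Grow mutants and parents in shaken YPD, in triplicate from 0.2 OD600/mL, for 96 hours at the same two temperatures. The known strain really does need calcineurin less than sensitive strains do on agar, yet its mutants are about as impaired as theirs in liquid at 37°C. Neither format has been shown to be more accurate, so put both in your ranking.
4. To test your dosing idea, spot again on vehicle, the standard dose and a higher soluble dose, with and without pretreatment. Include the mutants, since FK506 may have a second target. Use a regimen only if it takes the parent down to the untreated mutant's level without hurting the mutant further at either temperature. Failing that, rely on deletion.

Leave calcineurin on your shortlist, and rank it on the mutants' performance in both formats.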